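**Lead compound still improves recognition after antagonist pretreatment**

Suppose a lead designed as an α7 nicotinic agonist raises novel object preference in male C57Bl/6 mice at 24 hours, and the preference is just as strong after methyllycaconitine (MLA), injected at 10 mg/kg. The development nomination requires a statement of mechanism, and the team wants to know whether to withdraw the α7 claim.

**Possible cause:** Too few receptors were blocked. Whatever its strength in vitro, MLA at this dose apparently occupies only about a sixth of mouse brain α7.

**Check:** Because laboratories see differing results with MLA, run a known selective α7 agonist with and without your exact regimen, alongside vehicle. If its benefit survives too, your negative result is uninformative.

**Action:** For a repeat, one workable choice based on measured brain occupancy is NS-6740, which occupies virtually all these receptors at 10 mg/kg subcutaneously. Include agonist and blocker-only controls. Mark the mechanism as unresolved, and retest the lead under verified blockade.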